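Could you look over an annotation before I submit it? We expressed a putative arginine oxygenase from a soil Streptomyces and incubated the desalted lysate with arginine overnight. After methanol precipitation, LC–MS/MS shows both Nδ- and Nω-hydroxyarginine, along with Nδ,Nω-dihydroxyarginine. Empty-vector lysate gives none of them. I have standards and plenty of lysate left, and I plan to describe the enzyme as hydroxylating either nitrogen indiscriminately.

That annotation could label a strictly ordered enzyme as unselective. Dihydroxyarginine can revert to monohydroxyarginine by itself, and losing the hydroxyl installed first leaves an isomer your enzyme may never have made. Your empty-vector control had no dihydroxy product to decompose.

The most useful next step is to let a sample age. Run a fresh time course, quench, remove protein, add an internal standard and measure each point after an equally brief wait. Leave those supernatants on the bench and measure them again that evening, the next day and a week later. Distinguish the isomers with fragments checked against your standards, since they can coelute. Whichever rises while the dihydroxy compound falls is being formed without enzyme.

Reversion has only limited support so far, and loss over a week would not prove that it explains an overnight reaction. So also see whether the suspect isomer trails the dihydroxy product at early times, and feed each isomer separately to see which is converted onward. Until then, annotate the protein as an arginine N-hydroxylase with the order unassigned.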